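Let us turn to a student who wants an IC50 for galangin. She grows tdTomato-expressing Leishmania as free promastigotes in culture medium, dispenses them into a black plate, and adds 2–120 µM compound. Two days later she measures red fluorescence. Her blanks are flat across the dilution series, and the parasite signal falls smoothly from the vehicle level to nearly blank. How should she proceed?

She should fit her fluorescence data in the ordinary way. You may remember that galangin can cause trouble when the parasites are inside macrophages. There, tens of micromolar can produce background that persists through washing and blank subtraction and passes for living parasites. The likely explanation, still unproven, is light from cell-associated flavonol, and the remedy is to count stained amastigotes.

But look at what is in her wells. These are free promastigotes, with no macrophages to retain the compound. Fluorescence is usable for galangin in that setting, and her flat blanks and fully descending curve fit that expectation.

So she subtracts the blanks and calculates inhibition as 100 × (1 − treated signal/vehicle signal). Her doses span 50% inhibition, so she fits a curve by nonlinear regression and reports the result as a promastigote IC50. She has no need for stained slides. If she later moves into macrophages, she should plan on counting, because today's success would not validate that assay.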